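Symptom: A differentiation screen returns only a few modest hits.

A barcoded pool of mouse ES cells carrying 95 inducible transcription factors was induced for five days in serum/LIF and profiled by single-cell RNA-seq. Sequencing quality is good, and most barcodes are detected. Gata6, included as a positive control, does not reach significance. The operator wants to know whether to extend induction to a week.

Likely cause: The harvest came too late. Strong factors alter expression within a day, after which reduced proliferation and cell death shrink their share of the pool. Even three days can cost you hits.

Check: Count the cells assigned to each factor, starting with Gata6. A barcode can be detectable yet have too few cells for a statistical test.

Remedy: Repeat the screen with collection about 24 hours after induction, since a week would deepen the loss. Retest depleted factors individually before labeling them inactive.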